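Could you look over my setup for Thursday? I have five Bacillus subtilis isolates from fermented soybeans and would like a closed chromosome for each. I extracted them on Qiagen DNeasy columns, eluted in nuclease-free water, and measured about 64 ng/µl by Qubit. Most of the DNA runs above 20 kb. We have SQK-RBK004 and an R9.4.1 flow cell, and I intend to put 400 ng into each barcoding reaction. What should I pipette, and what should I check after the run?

Go ahead with the full 400 ng. Extract volume becomes a concern when DNA is in Qiagen EZ1 elution buffer, which reportedly inhibits this preparation at more than 2 µl per reaction. You eluted in water, so the whole 7.5 µl is available for your sample.

1. Divide 400 by each tube's concentration. At 64 ng/µl, that gives 6.25 µl of DNA, which you top up with 1.25 µl of nuclease-free water. If any tube reads below about 53 ng/µl, simply use 7.5 µl.
2. Continue with barcoding as the kit directs. Nothing you describe calls for extra purification beforehand. Handle the DNA gently to preserve its length.
3. Sequence until every isolate has at least 50× coverage. For a genome of about 4.2 Mb, that is around 210 Mb per barcode.
4. Review the barcodes individually. Closure becomes less likely below roughly 30× depth, a mean read length of 2 kb or a read N50 of 3 kb.
5. Assemble with Flye, and give any open chromosome to a second assembler. Long repeats can prevent closure even with a good library.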